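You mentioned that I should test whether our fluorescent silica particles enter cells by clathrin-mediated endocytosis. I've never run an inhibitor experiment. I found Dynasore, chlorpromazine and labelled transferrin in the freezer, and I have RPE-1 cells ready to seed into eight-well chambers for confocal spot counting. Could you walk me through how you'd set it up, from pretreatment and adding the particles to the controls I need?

Use a short particle exposure, with transferrin to show that each drug worked.

1. Seed about 20,000 cells per well the day before, on two slides for particles and transferrin, plus a third for 4 °C.
2. Include untreated and chlorpromazine (5 and 10 µg/mL) wells in 10% serum, plus a cells-only blank. Without serum, silica can form uncountable clumps on cells even when DLS looks fine.
3. Serum binds Dynasore, so run it (80 µM) and its matched DMSO control serum-free. First image particles on cells in a serum-free trial well. If they clump, keep this pair qualitative.
4. Rinse and pretreat in each well's medium for 30 minutes at 37 °C.
5. Add particles for one hour with the drugs still present, starting around 20 µg/mL. Run the cold slide alongside in both media to measure surface binding.
6. Give the transferrin wells 25 µg/mL for the final ten minutes, then a brief, cold acid wash to strip surface label.
7. Wash three times, fix in 4% formaldehyde, and outline cells with wheat germ agglutinin.
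8. Count internal spots in z-stacks of 30 cells per condition at fixed settings, repeating on three days.

Look for transferrin falling by roughly 70% or more against the control in the same medium, and lower the dose if cells round up. If particle uptake also falls with both drugs, that supports clathrin involvement, while unchanged uptake suggests another route. If transferrin doesn't fall, replace the freezer stocks. Both drugs have off-target effects, so confirm a positive result with clathrin or AP-2 siRNA, which also lets you keep the serum.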